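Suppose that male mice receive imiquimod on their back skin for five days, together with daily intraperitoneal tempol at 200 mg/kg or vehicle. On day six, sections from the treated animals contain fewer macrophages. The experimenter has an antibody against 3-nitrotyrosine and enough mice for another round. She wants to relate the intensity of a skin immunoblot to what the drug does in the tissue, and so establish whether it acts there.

Most people would blot the day-six skin, reasoning that damage accumulates. That assumes nitrated protein stays put.

Let N be nitrated protein, P its production rate and k its removal rate constant:

dN/dt = P − kN.

If k were negligible, each dose would leave a permanent deficit. Otherwise, untreated skin approaches P/k. Tempol briefly lowers production, creating a deficit D. Once the drug clears and production resumes, the deficit remaining after time t is D × exp(−kt). Fast removal therefore both permits an early drop and erases it.

This turnover explanation is untested, but it fits how the signal behaves: it is reduced within 30 minutes and restored by 24 hours, even when inflammation improves.

It follows that she should inject 30 minutes before euthanasia, stagger the mice to hold that interval constant, and freeze the skin immediately. Vehicle controls need matching injection and cream times. After confirming that disease raises whole-lane signal relative to GAPDH, she can compare tempol with vehicle. The peak and duration are unknown, and locating them requires additional collection times.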